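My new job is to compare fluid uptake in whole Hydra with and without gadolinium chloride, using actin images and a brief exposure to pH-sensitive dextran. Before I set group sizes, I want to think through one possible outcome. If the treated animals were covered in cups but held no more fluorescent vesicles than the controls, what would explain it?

A cup count reflects lifetime as well as formation rate, so it cannot give me completed uptake. Gadolinium can produce exactly this mismatch in intact Hydra, and the cause is unknown. Perhaps the extra cups stall or abort, or perhaps their vesicles are too young or too poorly acidified for the dye. My puncta would not tell me which. I will start both groups at the size that the control vesicle yield requires, and I will claim more uptake or use fewer treated animals only if dextran counts show a repeatable gain.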